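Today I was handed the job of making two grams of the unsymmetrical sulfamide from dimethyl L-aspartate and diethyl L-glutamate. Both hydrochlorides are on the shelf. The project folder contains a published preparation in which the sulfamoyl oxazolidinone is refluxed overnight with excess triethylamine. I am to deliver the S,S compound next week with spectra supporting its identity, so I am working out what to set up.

A rushed job would label the vial S,S because the ingredients were, and dismiss any doubled carbon lines as dirt. Yet overnight reflux with base could invert either centre. Just 10% inversion at each would give me 18% of the wrong diastereomer, at exactly the right mass. The mechanism is unconfirmed and the evidence slender, but I can easily avoid those conditions.

I will make the aspartate sulfamoyl chloride with no base present, using the salt at 2 M in acetonitrile, 3.3 equivalents of sulfuryl chloride and a gas trap, for 24 hours at 60 °C. After evaporating, I will stir with ether for an hour, filter and strip the solvent.

Next I will ice a 0.14 M dichloromethane solution containing 1.1 equivalents of glutamate salt, and only then add 1.3 equivalents of triethylamine, topping up cold towards 2.1 if it stalls. It gets 30 minutes at room temperature before acid, brine and a column.

I still need HPLC ratios for crude and final material, with a D-aspartate-derived spike to show that the isomers resolve.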